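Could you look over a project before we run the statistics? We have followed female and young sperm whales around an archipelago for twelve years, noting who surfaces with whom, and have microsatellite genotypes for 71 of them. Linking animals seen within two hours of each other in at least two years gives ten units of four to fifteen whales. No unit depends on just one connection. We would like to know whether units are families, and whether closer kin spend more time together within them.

Treat those ten as provisional. Over twelve years, links only accumulate, so merging units or often-separated matrilines can look solidly connected.

1. Most importantly, examine every well-observed year without genotypes. Compute 2x/(a+b), where x is days a pair shared a coordinated cluster, within about 40 metres, and a and b are their respective days identified.
2. Partition each yearly network by eigenvector-based modularity. Above roughly 0.3, suspect subdivision. Distrust placements with absolute eigenvector values under 0.1.
3. Chart the subsets' annual days together and apart. Keep originally distinct units separate if they progress to near-constant company, and record the merger date. For fluctuating association, keep one unit with modules.
4. Test relatedness against membership by matrix permutation.
5. Where all adult females are genotyped, test relatedness against periods clustered together divided by periods both were identified. Permute using two-hour and daily periods, omitting zero denominators and mother-dependent calf pairs. Small units will have little power.
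6. Compare modules with mother-offspring clusters, since separate matrilines can drive that correlation.

Step 3 rests on very few cases, so report kinship results with subsets combined and separated.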